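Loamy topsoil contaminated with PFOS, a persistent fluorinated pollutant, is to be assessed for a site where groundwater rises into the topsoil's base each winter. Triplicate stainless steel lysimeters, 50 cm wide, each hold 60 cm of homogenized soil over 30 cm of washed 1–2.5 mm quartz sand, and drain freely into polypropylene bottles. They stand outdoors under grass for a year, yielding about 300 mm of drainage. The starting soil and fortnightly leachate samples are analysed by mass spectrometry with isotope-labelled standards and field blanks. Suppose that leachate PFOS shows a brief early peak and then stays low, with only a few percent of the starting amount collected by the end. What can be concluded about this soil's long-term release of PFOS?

Sixty centimetres of loam holds roughly 180 mm of water, so 300 mm of drainage replaces it fewer than two times. Each square metre also contains about 800 kg of soil. If we take a plausible PFOS partition coefficient of 10 litres per kilogram, that soil stores as much as 8,000 litres of pore water would, and our 300 litres remove about four percent. A small recovery is therefore what we could get even if every molecule were reversibly bound and eventually leachable. The early peak could simply be colloids and organic matter mobilized by homogenization.

Losses to the equipment are unlikely to matter, since steel and polypropylene offer little surface compared with the soil, while labelled standards and blanks cover analytical recovery and contamination. PFOS does not appreciably degrade or evaporate, and grass should take only a small share, so most of the remainder should still be inside.

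The sand is harder to dismiss. Quartz binds little PFOS, but coarse sand drains to thin water films, and PFOS is a surfactant that collects at air–water interfaces. Grains this size offer around 20 square centimetres of surface per cubic centimetre. With an interfacial partition coefficient of a few hundredths of a centimetre, a 30 cm layer could delay breakthrough by 100 mm of drainage or more. Our bottles may thus understate what left the soil. Similar interfaces retain PFOS within the loam. Although water will perch above the sand at times, that does not reproduce winter groundwater flooding the pores, collapsing those interfaces and carrying the released PFOS away.

We can conclude only that little PFOS crossed this freely draining soil and sand profile in one year. Release continuing for decades is likely, and there is a real risk, of uncertain size, that the site releases it faster. Before extrapolating, we should measure PFOS by depth in both soil and sand at the end, and run a companion column with seasonal saturation of the soil's base.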